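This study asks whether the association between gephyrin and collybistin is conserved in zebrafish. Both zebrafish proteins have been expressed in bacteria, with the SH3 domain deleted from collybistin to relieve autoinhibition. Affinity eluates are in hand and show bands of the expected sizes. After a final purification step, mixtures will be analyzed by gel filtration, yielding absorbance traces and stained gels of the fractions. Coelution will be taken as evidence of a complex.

The analysis will cross gephyrin's oligomeric state with the presence of lipid. Testing only purified trimers in plain buffer could falsely suggest that fish lack the interaction, because that mixture fails even with mammalian proteins. Deleting the SH3 domain does not overcome the likely obstacle, which is suppressed E-domain dimerization in gephyrin trimers.

1. During preparative size exclusion, we will keep two gephyrin pools: higher oligomers, expected near 1.2 MDa, and trimers, expected near an apparent 315 kDa.
2. We will dissolve dried brain lipids (Folch fraction I) in buffer with 1% dodecyl maltoside (DDM).
3. Each pool will be combined with collybistin, with and without lipid, at about 17 µM per component. Samples will stand on ice for 30 minutes before centrifugation.
4. Supernatants will be separated on Superose 6 in reducing Tris buffer at pH 7.5 with 150 mM NaCl, supplemented with 0.01% DDM for micelle samples.
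5. We will compare void peak heights. For each protein, we will also divide its band intensity in the void by its total across the void, free gephyrin and free collybistin fractions.
6. Controls will include each protein alone with micelles, since lipids alter collybistin's elution, and both proteins with DDM only, which should not enhance assembly. Dimerization-deficient gephyrin should fail even with lipid. Retained receptor-loop binding will count against denatured aggregate.

Conserved behavior predicts a void complex from either higher oligomers without lipid or trimers with lipid, and the greatest yield from higher oligomers with lipid. These predictions have a narrow experimental basis and may not transfer to zebrafish, so mammalian proteins will be run alongside. We will infer neither mass nor stoichiometry from void elution. Separate peaks will be reported as an absence of stable complex, since weak partners can dissociate during the run.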